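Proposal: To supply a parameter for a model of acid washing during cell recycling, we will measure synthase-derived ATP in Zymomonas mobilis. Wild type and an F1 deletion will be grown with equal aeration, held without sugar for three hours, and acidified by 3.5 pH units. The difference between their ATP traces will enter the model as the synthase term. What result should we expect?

Review: This parameter equates everything a mutant loses with the one activity it was built to lack. Activities are often interdependent, so that tends to give too large a number. HIV integrase mutations chosen to prevent RNA binding also prevent binding to a host protein, leaving RNA with more credit than the evidence allows.

Expect a rise in wild type and a flat mutant trace. However, the starved F1 deletion is also poor at substrate-level ATP production, for reasons still unknown. Your model would attribute essentially all the rise to the synthase, although an FO deletion, which lacks the proton channel and uses glucose normally, retains part of it.

The flat trace therefore cannot define your background. Include both deletions, and run 5 mM glucose and mock pulses beside the acid pulse for every starved strain. Derive a provisional synthase term from mock-corrected ATP per biomass, using only a mutant with a normal glucose response. Enter its remaining acid response as a separate term of unknown origin.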